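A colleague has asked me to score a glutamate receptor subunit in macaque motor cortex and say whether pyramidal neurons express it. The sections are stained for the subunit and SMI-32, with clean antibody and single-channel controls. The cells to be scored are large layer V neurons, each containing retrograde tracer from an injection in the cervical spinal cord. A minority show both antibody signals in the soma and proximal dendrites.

The spinal tracer is the detail that matters here. Every cell on my list sends an axon to the cord, which makes it a corticospinal neuron, and those are pyramidal cells.

I would hesitate if SMI-32 and size were my only grounds for naming these cells. That antibody can also stain large multipolar neurons, probably interneurons, and a small receptor-positive subset might consist entirely of them. In that situation I would need dendritic shape and an independent marker such as neurogranin before suggesting pyramidal expression. Local cortical interneurons don't project to the spinal cord, however, so they cannot have entered this sample.

I'll go ahead with ordinary colocalization scoring. I'll set thresholds from the controls, confirm in single optical planes that the subunit signal belongs to the traced cell, and divide positive cells by all traced cells examined in each animal. No further identity stain is needed. I can report expression in a subset of corticospinal pyramidal neurons, noting that the fraction applies to the population this injection labeled.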